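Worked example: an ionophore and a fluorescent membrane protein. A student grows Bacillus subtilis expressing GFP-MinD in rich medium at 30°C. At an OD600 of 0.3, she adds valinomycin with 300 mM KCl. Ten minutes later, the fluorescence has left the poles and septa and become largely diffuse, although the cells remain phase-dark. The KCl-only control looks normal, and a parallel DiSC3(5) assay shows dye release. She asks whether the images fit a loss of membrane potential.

Expecting dispersal is misleading when a protein stays bound without the potential and follows fluid membrane domains. MurG behaves this way: valinomycin clusters its domains, giving large foci beside surviving small ones, and that remaining signal is needed to distinguish it from lipid II binders.

Here the reporter is MinD, whose membrane binding depends on the potential. Detachment is an expected response, so the ordinary reading holds. The normal salt control and the independent dye result support it. The student should compare treated and control images directly and report delocalization consistent with depolarization.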